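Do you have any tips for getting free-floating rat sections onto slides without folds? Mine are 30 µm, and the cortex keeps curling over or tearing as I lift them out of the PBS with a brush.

Bring the slide to the section and float the tissue onto it, so the brush never carries its weight. At 30 µm, lifting through the liquid surface is what causes most curling and tearing.

1. Fill a wide dish with room temperature PBS and put it on a dark background. Diluting the PBS to about half strength reduces salt crystals, and a trace of Triton X-100, around 0.01 to 0.05%, helps sections relax.
2. Move each section into the dish with a wide-bore transfer pipette or a smooth glass hook, and let it unfurl.
3. Submerge a charged or gelatin-subbed slide at about 20 to 30 degrees. Using a soft, wet brush, size 0 or 1, guide the section over it by moving the surrounding liquid.
4. Hold one edge lightly against the glass at the waterline and withdraw the slide slowly, letting the receding buffer spread the rest.
5. If the cortex tucks under, dip that edge again or add a drop of buffer and tease it outward from the center. Never brush tissue that has started to stick.
6. Wick off the liquid and let each section grip before adding the next. Work from the top of the slide downward so finished sections stay out of the bath.
7. Dry flat until the shine disappears, usually 10 to 20 minutes in the dark for fluorescence, then dip briefly in distilled water and coverslip. For DAB or Nissl, dry overnight before dehydrating.

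If the bath feels awkward, place the section in a large drop of buffer directly on the slide, flatten it there, and pipette the liquid away. This is also gentler on lesioned tissue.

Should sections tear even while floating, look at the preparation. Soft tissue usually needs better fixation, typically overnight in 4% paraformaldehyde after perfusion, while holes and cracks suggest freezing damage, so let future brains sink fully in 30% sucrose.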